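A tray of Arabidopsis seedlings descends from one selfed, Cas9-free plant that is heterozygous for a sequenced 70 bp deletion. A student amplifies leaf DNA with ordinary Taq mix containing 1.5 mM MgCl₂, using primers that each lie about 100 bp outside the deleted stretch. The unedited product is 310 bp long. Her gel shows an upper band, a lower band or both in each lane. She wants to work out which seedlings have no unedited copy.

Most people would simply pick the lanes with only the lower band. Following the products back to their templates shows that this is right.

1. A band forms when both primers bind and are extended. Its length reflects the distance between their sites on the template.

2. Some assays distinguish alleles by placing a primer's 3′ end over the cut, so that only wild type should amplify. A tiny indel leaves a near match, which Taq can extend at 1.5 mM MgCl₂. The resulting copies match the primer perfectly, and a mutant ends up giving a wild-type band. Such assays need hotter annealing and low magnesium, around 0.8–1.0 mM, tested on known mutants, because success varies between labs.

3. Here, both primers sit about 100 bp outside the edit. They match both alleles perfectly and are meant to amplify both. No call depends on rejecting a mismatch, so the ordinary mix is appropriate.

4. The unedited chromosome yields 310 bp, and the edited one yields 310 − 70 = 240 bp. A 2% agarose gel readily separates these products.

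5. The parent has no Cas9, so the seedlings inherit only these two alleles. Two unedited copies give 310 bp alone, one of each gives both bands, and two edited copies give 240 bp alone.

6. Each gamete carries the deletion with probability one half. With normal transmission and survival, ½ × ½ = ¼ of the seedlings should be homozygous for it.

The student should therefore run her samples beside a ladder, wild-type DNA, the parent's DNA and a water control. The parent's lane checks that both products amplify together and resolve. She should repeat any blank or unclear reactions, then keep the seedlings that show only the 240 bp band.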